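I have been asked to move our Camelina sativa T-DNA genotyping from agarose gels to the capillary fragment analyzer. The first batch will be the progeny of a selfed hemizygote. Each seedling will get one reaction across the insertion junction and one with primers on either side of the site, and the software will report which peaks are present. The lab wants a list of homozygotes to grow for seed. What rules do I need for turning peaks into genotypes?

A peak tells me a product's length, and different loci can give products of the same length. That matters in a hexaploid. Once the T-DNA makes both target copies too long to amplify, the flanking primers can amplify a related locus, probably a homeolog. This produces false hemizygous calls at one known Camelina site, though some others genotype normally. Since the error arises in the PCR, changing the instrument won't remove it, and a rule of "two peaks means hemizygous" could cost me every homozygote.

I can't settle this by sequencing one representative plant, either. The same primers read on target in a hemizygote. I need the product from the very plant I am calling.

So I'll start with at least 12 carriers. If about a third lack the flanking peak, the assay is finding homozygotes and I can use the simple rule. If few or none do, counting won't tell me whether they are hidden or absent, and I'll go on as follows.

First, I'll sequence the flanking and junction products from each two-peak plant, which means two reads apiece, plus a wild-type flanking product. I must save enough of each reaction.

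Next, I'll align each flanking read with the genomic part of the junction read, across bases that distinguish the related copies. A match supports a hemizygote. Consistent mismatches, with the wild type matching, mean an off-target product and a probable homozygote.

If I find off-target products, I'll redesign with both more 3' mismatches to the homeologs and a wider interval. Carriers that lose the peak go on the homozygote list, provided the wild type and on-target siblings keep it.

If every carrier reads on target, I'll suspect an abnormal insertion and ask for another line.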